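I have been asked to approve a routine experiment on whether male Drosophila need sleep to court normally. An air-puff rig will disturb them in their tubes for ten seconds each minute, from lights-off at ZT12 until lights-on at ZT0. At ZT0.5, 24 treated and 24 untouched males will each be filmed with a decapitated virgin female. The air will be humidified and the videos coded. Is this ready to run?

What strikes me is that a broad claim will rest on one exposure length and one hour of observation. An animal's responsiveness changes through the day, so a negative result may say more about the timetable than about the treatment. Here, normal courtship at dawn would be written up as evidence that sleep is dispensable.

I know that this can mislead with mechanical shaking. ZT12-ZT0 barely affects morning courtship, yet ZT16-ZT4 reduces it and sixteen hours impair it severely. Dawn arousal might mask moderate sleep pressure, but that is untested, and moving the window also moves the assay. For air puffs I have only a suspicion, which the present plan cannot check.

I will ask for a pilot with twelve and sixteen hours of puffs, each ending at either ZT0 or ZT4, and untouched controls at both times. Parallel flies will show whether the rig removes sleep and produces a rebound.

The puffs could also be stressful in themselves. Alongside ZT12-ZT4 at ten seconds per minute, I want ZT20-ZT4 at twenty seconds per minute, so that total puffing and end time agree. If prolonged waking causes a deficit, the shorter window should leave courtship substantially stronger.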